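It is easy to conclude that the peptide substance P contributes nothing to colon nerve firing, because blocking it leaves the response to brief inflation intact. Under prolonged, high-pressure inflation, the same blockers reduce firing. Brief inflation probably releases too little peptide.

Gut organoids set a similar trap. A compound that helps a prostaglandin induce regenerative cells just after passaging looks inactive days later, probably because the injury signal it maintains has faded. Both negatives come from leaving out a challenge.

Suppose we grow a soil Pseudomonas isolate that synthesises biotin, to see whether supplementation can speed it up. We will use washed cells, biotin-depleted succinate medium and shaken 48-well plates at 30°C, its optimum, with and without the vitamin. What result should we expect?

This assay also spares its subject any strain, so internal supply may suffice. Like the gentle inflation or settled organoid, it could return a null that understates the supplement's usefulness.

In Staphylococcus aureus, biotin can be ineffective at the 37°C optimum but beneficial at 30°C. For our isolate, 30°C is no challenge, so copying that number misses the point. Labs also disagree about the effect, so test for it:

1. Choose temperatures below, at and above the optimum, such as 22, 30 and 35°C, confirming growth at each.
2. Compare zero and 4 nM biotin throughout, running until the slowest culture yields an exponential fit.
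3. Report doubling times by temperature, and repeat any benefit before relying on it.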